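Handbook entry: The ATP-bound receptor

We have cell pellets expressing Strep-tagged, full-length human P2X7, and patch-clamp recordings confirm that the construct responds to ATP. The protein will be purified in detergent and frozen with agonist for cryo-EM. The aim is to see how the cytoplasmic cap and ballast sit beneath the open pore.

Human P2X7 maps lose cytoplasmic density when cholesteryl hemisuccinate (CHS) is scarce, even while the extracellular and transmembrane domains look normal.

1. Solubilize in 40 mM dodecyl maltoside with about 17 mM CHS, because the 8 mM used for rodent receptors can leave the cap and ballast unresolved.
2. Make your own stock, about 2:1 detergent to CHS by weight, since standard premixes supply too little sterol.
3. Check early 3D classes for cytoplasmic density, because 17 mM rests on qualitative evidence. If intact protein often lacks that density, revisit CHS first.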